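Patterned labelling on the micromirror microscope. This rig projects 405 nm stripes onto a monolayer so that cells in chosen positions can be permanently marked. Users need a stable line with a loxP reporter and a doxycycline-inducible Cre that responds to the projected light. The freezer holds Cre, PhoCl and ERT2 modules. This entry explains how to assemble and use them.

1. Build Cre-PhoCl-ERT2-linker-ERT2 with full-length Cre and a free N-terminus, so that one cleavage removes both anchors. Putting PhoCl and ERT2 on each end demands two cleavages and can give red stripes without recombination.
2. Sort low expressers before adding the reporter, because dark leak rises with expression.
3. Give about 2-10 nM doxycycline for 24 hours, wash, and illuminate promptly, because the protein lasts about a day.
4. Score reporter switching against unlit, induced dishes after five to six days. Evidence for this layout is limited, and some background will remain.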